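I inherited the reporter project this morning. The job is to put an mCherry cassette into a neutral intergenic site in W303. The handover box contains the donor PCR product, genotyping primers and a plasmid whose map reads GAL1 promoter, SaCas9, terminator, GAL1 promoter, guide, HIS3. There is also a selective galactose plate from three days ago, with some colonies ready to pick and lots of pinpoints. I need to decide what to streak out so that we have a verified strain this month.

My habit would be to streak the colonies that are ready, but here that would favor cells that never got edited. I count two GAL1 promoters on that map. If they recombine, the plasmid probably sheds editing functions and retains HIS3, and its host races ahead. Cells still making SaCas9 and repairing the cut will lag, neutral site or not. I want the pinpoints.

The plate therefore goes back to 30°C for a day or two. Then I will streak ten small colonies with plenty of space around them, logging size first. I don't know this vector's record, so I will add four big ones for comparison.

I must check that the primers lie outside the donor arms. Only clean insertion bands will go for sequencing. With p as the edited share of my ten, later rounds need ln(0.05)/ln(1 − p) picks, rounded up, for a 95% chance of a positive.

Last, I will drop the plasmid and compare growth with W303. If a clone still lags, I will suspect a petite or the insertion itself.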